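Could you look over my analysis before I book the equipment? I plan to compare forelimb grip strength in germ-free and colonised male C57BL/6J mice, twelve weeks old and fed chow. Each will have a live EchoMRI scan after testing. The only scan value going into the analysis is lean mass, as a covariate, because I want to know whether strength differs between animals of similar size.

Your scan is suitable for that job. The time to worry about EchoMRI in germ-free mice is when the conclusion rests on fat. Their fat readings decline very unevenly, by up to half, after they are killed and the enlarged caecum is removed, so a comparison of adiposity would call for blindly dissected depots.

You are using only lean mass. That reading goes down by a tenth at most after caecum removal, and does so fairly consistently across groups, which makes it a workable measure of size.

Run the grip tests with the same operator and routine throughout, then scan each live mouse as you normally would. Plot strength against lean mass by group, and fit grip strength = intercept + group effect + slope × lean mass. Report the group effect with its confidence interval. Don't substitute total body weight, as roughly a tenth of that is caecum in a germ-free animal.

This question needs no fat dissection or carcass scans. Book the instrument and proceed as planned.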